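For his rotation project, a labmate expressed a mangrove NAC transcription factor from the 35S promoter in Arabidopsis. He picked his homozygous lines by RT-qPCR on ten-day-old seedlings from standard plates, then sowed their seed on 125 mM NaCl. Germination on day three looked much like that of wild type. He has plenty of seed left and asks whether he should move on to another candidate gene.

A flat result like this can arise either because the gene offers no protection or because its transcript dwindles on salt. The 35S promoter does not guarantee steady RNA levels under stress, and seedlings from standard plates cannot distinguish these explanations.

Before moving on, he should resow every line and wild type with and without 125 mM NaCl, harvesting at least three independent pools of each at 48–72 hours. Since salt slows development, stage-matched seedlings given 24 hours of salt or mock treatment make a useful extra check.

Using salt-stable references, he should compute ΔCt = Ct(transgene) − mean Ct(references), then retention = 2^−(ΔCt salt − ΔCt control). The lines worth testing have the lowest ΔCt on salt, and their retention belongs beside their germination scores.

If one line falls beyond replicate variation, he can replace it. If several do, the construct is suspect and the gene's value remains unsettled. The frequency of this problem is unknown, and should expression hold, his negative result becomes more convincing.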